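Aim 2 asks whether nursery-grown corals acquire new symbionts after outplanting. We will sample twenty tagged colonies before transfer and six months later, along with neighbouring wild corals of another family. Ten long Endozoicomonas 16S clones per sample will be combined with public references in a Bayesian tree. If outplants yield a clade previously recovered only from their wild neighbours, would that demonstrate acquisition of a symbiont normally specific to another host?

Reviewer's comment. The inference equates a new branch with a new organism, using a marker that occurs several times per genome. If those repeats are unlike one another, a resident can appear to be a newcomer whenever a previously missed version is picked up. Versions shared between related organisms may also group together, regardless of who carries them.

With ten clones per sample, a less frequent copy could easily be missed in the nursery and caught on the reef. It might then join similar copies from the wild corals, and you would report a host switch where nothing had moved.

Endozoicomonas can harbour such divergent 16S paralogs, and as a rough guide a third of sequences may lie outside the dominant type. Please align your clones and references of at least 1,400 bases with individual copies from complete genomes. Use recurring differences between copies within a strain to type everything, setting ambiguous sequences aside. Then compare dates and hosts within one type at a time.

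Add likelihood and parsimony trees, because about two-thirds of splits can differ between methods even after this sorting. Propose acquisition only if the wild hosts' clade survives the strict consensus of all three and appears in several outplants, and confirm its earlier absence by sampling the nursery material more deeply.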